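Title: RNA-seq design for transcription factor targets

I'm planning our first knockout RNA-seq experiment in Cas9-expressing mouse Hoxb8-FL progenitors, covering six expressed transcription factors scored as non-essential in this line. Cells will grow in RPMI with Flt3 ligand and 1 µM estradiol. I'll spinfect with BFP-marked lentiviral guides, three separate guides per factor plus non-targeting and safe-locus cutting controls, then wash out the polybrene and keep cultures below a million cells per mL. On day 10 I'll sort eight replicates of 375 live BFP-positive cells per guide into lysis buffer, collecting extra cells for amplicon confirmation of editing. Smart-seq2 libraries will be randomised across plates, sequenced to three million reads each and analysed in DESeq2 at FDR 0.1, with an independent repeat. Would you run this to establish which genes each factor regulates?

Your counts will describe whichever cells remain after ten days, so the first question is who drops out on the way. Null cells could be overtaken by unedited or in-frame neighbours that are equally BFP-positive. That would be serious for essential factors, but yours are non-essential in this line, and the amplicons will show how many disrupted alleles remain at harvest. The safe-locus controls cover the response to cutting, while agreement among three guides makes off-target explanations unlikely.

The RNA has a fairly safe route from there. Sorting 375 cells carries over roughly a microlitre of fluid or less, depending on the nozzle, which is manageable, and direct lysis avoids extraction losses. Smart-seq2 leaves most non-polyadenylated RNA behind, but does so in controls too. Three million reads is reasonable for this input, and estradiol is common to every culture.

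The harder issue is what the knockout cells become while you wait. Editing and protein loss will probably take roughly two to four days, leaving about a week, and many divisions, for the first affected genes to alter others. Hoxb8-FL cells retain myeloid and lymphoid potential, so losing a factor can shift their lineage priming without harming growth. By day 10, you could be comparing different cell states, with some original responses already hidden by compensation, though labs report mixed results on whether early responses fade like this. All three guides and the independent repeat would reproduce that shift, and editing would look excellent, so none of your checks would distinguish it from regulation by the factor itself.

I would make one change: move the main harvest to about day 4, with amplicon confirmation on that day, keeping day 10 only if you also want the longer-term consequences. I am fairly confident that day 10 alone risks filling your target lists with secondary effects, though less sure of the best early day, since protein lifetimes differ. Early responders will be much stronger candidate targets, although expression alone cannot show that the regulation is direct.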